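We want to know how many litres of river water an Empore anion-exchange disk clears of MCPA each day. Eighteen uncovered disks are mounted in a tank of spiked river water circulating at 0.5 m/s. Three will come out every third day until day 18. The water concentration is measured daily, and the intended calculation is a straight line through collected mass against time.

That line would wrongly assume intact disks throughout. In fast water, bare disks can start deteriorating after roughly a week, becoming difficult to process at all. The timing is uncertain, so test spares. Limit bare exposures to one to four days, and calibrate longer ones behind 0.2 µm polyethersulfone.

For intact disks at concentration C, uptake minus release gives dM/dt = RsC − kM. Hence mass follows M = (RsC/k)(1 − exp(−kt)). The clearance rate Rs therefore approximates slope/C only early on. Fit k and regress up to ln(2)/k, which can be just six days even with covers.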